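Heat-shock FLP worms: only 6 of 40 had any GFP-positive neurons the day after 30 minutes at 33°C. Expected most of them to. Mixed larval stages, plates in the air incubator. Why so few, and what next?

My best bet is that the worms got too little heat. Agar warms slowly in an air incubator, especially in stacked plates, so they may have spent little of those 30 minutes near 33°C.

Seal the plates with Parafilm and submerge them in a water bath at 33 to 34°C for an hour, then recover at 20°C. For the first run, compare 30, 60 and 120 minutes, with an unshocked plate to measure leak. If long shocks make them sick, give two 30 minute shocks a few hours apart. If you have to use air, move the worms onto prewarmed, unstacked plates and allow about two hours.

You may also have scored too early, since FLP has to be made and excise the cassette before GFP can accumulate. Look again at 48 hours, including the original worms if you still have them, and use a compound microscope because dim neurons are easy to miss under a dissecting scope.

Stage could contribute too, as both the heat-shock response and your reporter's promoter may vary with age. Use well-fed, synchronized animals and compare L1s with L3s or L4s, scoring at an age when that promoter is active.

If either transgene is an extrachromosomal array, check this before anything else, because some of your 40 may not have carried it. Count only animals with the co-injection marker, and expect some mosaicism even among those.

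Should a proper water-bath shock still give few positives, cross the FLP driver to a proven, ubiquitously expressed FRT reporter. Good neuronal switching there points to your reporter. Switching in other tissues but few neurons suggests weak neuronal induction, in which case try another integrated heat-shock FLP line, or a neuronal FLP driver if you can do without the timing control.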